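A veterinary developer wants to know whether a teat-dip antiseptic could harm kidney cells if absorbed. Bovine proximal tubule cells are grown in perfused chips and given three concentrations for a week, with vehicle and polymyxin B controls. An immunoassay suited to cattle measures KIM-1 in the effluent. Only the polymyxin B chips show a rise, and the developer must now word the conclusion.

So far, release did not increase at the nominal concentrations, and injury is undetermined. KIM-1 must be expressed and actively shed, so polymyxin B demonstrates sensitivity only to its own kind of damage. In human chips, the marker can stay flat at ten times a concentration that kills cells while that control responds. Evidence is sparse, and its reach across species is uncertain, so test your own cells.

First, count deaths in chips from every dose and control. Perfuse 2 μM calcein AM, 4 μM ethidium homodimer-1 and 50 μM Hoechst 33342 at 5 μL/min for 20 minutes, then incubate for 10 minutes at 37 °C. Score at least three random regions per tubule. Percent viability is 100 × (nuclei − dead cells) / nuclei, with each chip one replicate.

Second, establish delivery by measuring parent and metabolites in inlet medium, effluent and lysates by LC–MS/MS. A cell-free chip estimates device losses.

Excess death means the marker missed injury. Conclude "no detectable injury" only with negative direct measures and confirmed exposure, preferably using several animals' cells.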